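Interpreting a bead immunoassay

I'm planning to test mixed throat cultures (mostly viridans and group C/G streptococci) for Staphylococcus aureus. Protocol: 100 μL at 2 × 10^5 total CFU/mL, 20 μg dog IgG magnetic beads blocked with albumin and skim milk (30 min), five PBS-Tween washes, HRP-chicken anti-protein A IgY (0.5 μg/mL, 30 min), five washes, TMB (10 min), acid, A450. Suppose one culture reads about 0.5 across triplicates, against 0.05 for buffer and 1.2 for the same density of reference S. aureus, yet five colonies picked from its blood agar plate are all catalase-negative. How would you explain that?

Dog IgG captures bacteria carrying antibody-binding proteins, but colour develops only if the chicken IgY also binds. Protein G could put group C/G streptococci on the beads, but it doesn't bind IgY, so they would stay unlabelled. Nor should 2 × 10^4 CFU crowd roughly a million or more beads.

Your 0.5 therefore most likely reflects real S. aureus that the picks missed. The signal suggests a minority population, very roughly 40% with a linear response and less if the reference is nearing saturation. At 20%, five random picks would all miss it a third of the time. Subculture onto mannitol salt agar and confirm yellow colonies with catalase and coagulase.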